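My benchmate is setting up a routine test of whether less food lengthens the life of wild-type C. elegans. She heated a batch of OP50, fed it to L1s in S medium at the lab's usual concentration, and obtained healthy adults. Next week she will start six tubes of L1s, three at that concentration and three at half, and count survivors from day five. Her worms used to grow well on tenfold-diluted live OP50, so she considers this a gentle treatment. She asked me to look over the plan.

The weak point is giving the half ration to larvae. Her growth check shows that the usual concentration meets their minimum needs, but says nothing about how far above the minimum it lies. Her experience with live OP50 cannot fill that gap. Live food may be diluted a few dozen times over before larvae arrest as dauers, while heat-killed food can reach that point on being halved. Heat probably destroys something needed for growth. Her restricted tubes could therefore yield a survival curve for animals that never became adults.

I recommend that she feed all the L1s the concentration she has already checked, wait for young adults, wash them, and only then assign full and half rations. She should keep the heating temperature and duration, food storage and worm density fixed, and see adults in all six tubes before starting her counts.

Should she specifically want restriction from hatching, the start date needs to move:

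1. She should set up L1s on this batch at 200, 100, 75, 50 and 25 percent of the usual level, alongside the same series of live OP50.
2. Each day for about a week, she should record adults as a share of all worms.
3. Where larvae stay thin and dark and do not pump, she should confirm dauers by a sample's survival in 1 percent SDS.
4. She should accept only levels where almost every worm matures, and then fix her dates. If half fails, she can try three quarters, raise the baseline or restrict adults alone. Following only the worms that escaped arrest would bias the cohort.
5. She should repeat the check for each fresh batch.

Arrest at half strength is not certain, since the threshold has not been carefully mapped and a rich starting ration may avoid it. Whether half strength extends adult life remains for her survival experiment to answer.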